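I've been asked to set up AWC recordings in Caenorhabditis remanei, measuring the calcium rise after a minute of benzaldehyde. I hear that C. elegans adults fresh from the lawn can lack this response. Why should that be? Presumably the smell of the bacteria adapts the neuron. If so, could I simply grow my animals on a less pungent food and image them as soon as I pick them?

I am treating a candidate explanation as settled. What happens in C. elegans is that wild-type adults straight from food show no evident rise at odor removal, while adults held without food respond. The suppression requires CMK-1, as mutants lacking that kinase respond in either state. That requirement doesn't tell me what the trigger is. Bacterial smells might adapt AWC, but the animal's nutritional state could instead set its responsiveness, in which case a milder-smelling diet might achieve nothing.

Taking the worms off food removes both the meal and its smell, so I needn't choose between those ideas. I do need to see whether it helps here, given that findings are mixed across labs and I am changing species.

I'll image about ten adults from the lawn and ten after a fixed stay on a food-free plate, in one session with the same benzaldehyde. I'll also try shorter and longer stays, counting time in the device. The diet stays as it is, and if deprived animals respond better, every group will get the same reliable interval.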